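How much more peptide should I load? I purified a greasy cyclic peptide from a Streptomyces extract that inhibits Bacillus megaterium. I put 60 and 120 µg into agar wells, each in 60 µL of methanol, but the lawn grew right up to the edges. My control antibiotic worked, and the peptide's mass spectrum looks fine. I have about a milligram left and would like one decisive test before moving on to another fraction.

Try loading much less. It is natural to expect zones to widen until solubility caps them, but a hydrophobic peptide can give its biggest zone at a few micrograms and nothing at ten times as much. Both of your wells could lie above its active range.

From the same stock, prepare 0.06, 0.6, 6, 60 and 120 µg, each in 60 µL, plus a methanol-only well. Leave generous room around the middle doses. If anything inhibits, work outward in twofold steps, paying particular attention to the gap between the last active dose and the blank above it.

Then repeat a heavy dose next to an active dilution on one plate. If only the dilution works, neither degraded stock nor an insensitive lawn explains your blanks. Plot everything and report the lowest, best and highest active doses without forcing a plateau through them.

The evidence for this effect is slim and its cause is unknown, so your fraction may really be inactive. The dilution series is how you check before abandoning it.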